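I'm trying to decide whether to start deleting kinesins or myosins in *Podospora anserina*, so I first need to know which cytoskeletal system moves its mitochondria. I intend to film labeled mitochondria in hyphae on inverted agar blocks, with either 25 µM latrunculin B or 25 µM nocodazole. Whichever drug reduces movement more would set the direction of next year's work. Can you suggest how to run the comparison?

Your nocodazole dose could wrongly rule out kinesins. Mounted like this, *Podospora* keeps microtubule bundles through 175 µM and rapidly loses nearly all at 350 µM, going by appearance alone. Because labs' findings disagree, test 30, 100, 175 and 350 µM on your blocks with a tubulin reporter and solvent-matched controls. Latrunculin B at 25 µM strips actin from trichogynes, the female hyphae, almost immediately, but verify that in each of your cells with an actin reporter. Track mitochondria only in treated cells that have lost the targeted filaments, and choose your motors from that comparison.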